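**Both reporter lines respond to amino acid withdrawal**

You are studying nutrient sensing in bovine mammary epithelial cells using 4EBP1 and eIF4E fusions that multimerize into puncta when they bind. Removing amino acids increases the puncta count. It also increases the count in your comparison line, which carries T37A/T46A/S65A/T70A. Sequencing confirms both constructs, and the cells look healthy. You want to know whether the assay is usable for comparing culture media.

**Likely cause.** The assay may be working properly. Those four substitutions do not fully disconnect this type of reporter from mTORC1, probably because other residues are also regulated. A rise in that line is therefore no reason to reject the response.

**Remedy.** Rebuild the comparison line with alanines in place of all 4EBP1 serines and threonines. Alanine replacement of the RAIP motif (residues 13–16) also yields constitutive puncta, but is less well established. Add a Y54A/L59A line, which should stay diffuse unless starvation causes aggregation independent of binding.

**Verification.** Not every laboratory sees the same behavior, and the evidence comes from human cells, so test your old and new lines together. Begin with vehicle versus 50 nM Torin1 for about 12 hours, tuning the exposure on wild type. Among cells of similar fluorescence, compare the percentage containing more than ten puncta. A true always-on line is just as high untreated as treated. Before attributing any medium's effect to mTORC1, confirm it on blots of endogenous phospho-S6K and phospho-4EBP1.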